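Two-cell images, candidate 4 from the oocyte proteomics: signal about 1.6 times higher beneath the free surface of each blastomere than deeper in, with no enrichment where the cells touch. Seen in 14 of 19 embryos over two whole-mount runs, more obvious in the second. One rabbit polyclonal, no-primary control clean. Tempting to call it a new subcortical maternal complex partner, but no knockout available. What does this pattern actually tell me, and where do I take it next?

The pattern is compatible with the subcortical maternal complex, whose members classically stain free surfaces and spare contacts, but it doesn't show association. Antibody entering from outside can give the same picture, as can unrelated cortical proteins. Your clean control only clears the secondary and autofluorescence. Complex members also occupy lattices throughout the cytoplasm, so a rim is weak evidence of membership. Mild, graded apical enrichment can be real, but overnight storage or staining after PFA can give lattice proteins a false rim, probably because incompletely fixed protein moves.

I'd go in this order:

1. Test timing, since its effect varies between labs and proteins. Give embryos one hour of primary at room temperature, either on the day of fixation or after a night in buffer. Enrichment that grows with waiting indicates an artefact.
2. Test access by staining sections, or separating blastomeres and fixing immediately. A rim that persists in sections is persuasive, whereas one appearing straight away at the former contact suggests an access artefact.
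3. Test specificity with an antibody to another epitope, or low-dose tagged mRNA imaged live, which also bypasses penetration. Trim-Away can substitute for a knockout if you confirm depletion independently. RNAi may leave maternal protein intact.
4. If it holds, co-stain for NLRP5 or TLE6 alongside phalloidin on the day of fixation, and compare line profiles blind across three runs, including every embryo.
5. Test association by co-immunoprecipitation from oocytes, or tagged proteins in cultured cells if material is limiting. Proximity ligation needs fewer embryos but shows only nearness.

Check whether fixation, permeabilization, storage or incubation time differed in the stronger run. For now, I'd describe it as "subcortical enrichment of immunoreactivity at contact-free surfaces in 14 of 19 embryos."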